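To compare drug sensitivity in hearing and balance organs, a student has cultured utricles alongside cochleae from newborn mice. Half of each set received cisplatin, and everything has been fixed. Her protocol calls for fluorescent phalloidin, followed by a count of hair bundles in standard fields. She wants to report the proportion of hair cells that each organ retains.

The drug here is cisplatin, which can strip cochlear hair cells of their bodies while their bundles stay put. Visible bundles therefore equal intact cells plus orphaned bundles, and the orphans must be subtracted. They may amount to several percent in the cochlea, while the utricle's share must be measured.

To identify them, co-stain for myosin VIIa and step down through the optical sections under every bundle, rejecting any without an attached body. For each organ, percent intact survival is then 100 × mean (bundles − orphans) after treatment / mean (bundles − orphans) in controls.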